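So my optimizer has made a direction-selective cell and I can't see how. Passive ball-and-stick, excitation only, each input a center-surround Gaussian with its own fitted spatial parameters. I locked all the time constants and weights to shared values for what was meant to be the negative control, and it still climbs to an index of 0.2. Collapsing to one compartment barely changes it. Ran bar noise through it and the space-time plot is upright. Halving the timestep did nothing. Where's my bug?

You probably have no bug, assuming your index uses peak responses to moving bars. Your inputs can still differ in size, surround and, if fitted, orientation, and motion turns that into timing: a wider field responds earlier and for longer. A sharp edge followed by a long tail peaks differently from its reverse after temporal filtering. Bar noise pools the inputs, so the map can stay upright.

Plot each fitted parameter against position along the preferred axis. Look for fields enlarging or turning parallel to the motion toward the exit side, or a surround gradient either way. Then equalize one property at a time and see how much selectivity disappears.

With linear, separable inputs, the full baseline-subtracted integral and F1 for low-contrast drifting gratings should both give an index near zero. If not, look for a clipped response window or state carried between trials, then for rectification or driving-force saturation, by switching to linear current inputs.

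For a true negative control, share the spatial parameters too, and use mirror-symmetric input pairs in one compartment. Any remaining selectivity then points to a bug.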